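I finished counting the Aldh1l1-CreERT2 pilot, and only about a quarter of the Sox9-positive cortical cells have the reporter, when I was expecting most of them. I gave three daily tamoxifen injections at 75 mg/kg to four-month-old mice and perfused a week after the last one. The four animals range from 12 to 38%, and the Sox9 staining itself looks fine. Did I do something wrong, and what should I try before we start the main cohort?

Probably nothing went wrong, and my best bet is too little tamoxifen. This line can label most cortical astrocytes, but three doses is on the light side for adults. I'd try five consecutive days at 75 to 100 mg/kg, within your animal protocol, and wait two to three weeks before perfusing. Weigh the mice daily during dosing.

The threefold spread also suggests uneven delivery. Make fresh tamoxifen at 20 mg/ml in corn oil, shake it overnight at 37°C protected from light, and check that no crystals remain. Pause before withdrawing the needle, since oil leaks back easily. If leakage persists, gavage is a good alternative.

You could also be undercounting, which is the quickest thing to check. Stain spare sections with an antibody against the reporter and recount in confocal stacks. Native EYFP is faint, and membrane reporters are hard to assign to a Sox9 nucleus. If the count jumps, detection was the problem, whereas bright astrocytes beside completely blank ones usually indicate incomplete recombination.

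The reporter itself can also miss cells, since random insertions such as Z/EG may be silent or resist recombination in adults. This varies by line and tissue, so check that yours labels most astrocytes when Cre is induced at this age.

Before the main cohort, test the longer schedule in three or four mice of the same age, including both sexes if you'll use both, plus an oil-only control for background recombination. I'd want to see roughly 80% or more, consistently. If it stays low, confirm the genotypes and which Aldh1l1 line you have, then try a second course after a week's rest, or compare the same driver and dosing with a sensitive ROSA26 reporter such as Ai14 if you aren't already using it.

If the main experiment involves a floxed gene, measure its deletion directly in that pilot too, because reporters often recombine more readily than the target, and sometimes less.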